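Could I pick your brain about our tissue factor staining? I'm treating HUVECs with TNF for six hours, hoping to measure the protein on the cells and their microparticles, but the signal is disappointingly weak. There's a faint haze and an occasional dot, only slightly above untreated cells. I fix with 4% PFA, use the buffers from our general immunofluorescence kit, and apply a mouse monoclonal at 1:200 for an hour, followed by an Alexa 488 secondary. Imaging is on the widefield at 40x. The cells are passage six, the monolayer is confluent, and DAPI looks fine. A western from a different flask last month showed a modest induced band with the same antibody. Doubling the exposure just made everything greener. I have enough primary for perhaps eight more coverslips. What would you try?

My best bet is detergent in your kit buffers. Many contain Triton, which can extract tissue factor from the plasma membrane and destroy microparticles even after PFA. Check the blocker, diluent and wash, and replace them with plain PBS for washing and 2% BSA in PBS for everything else. Most tissue factor monoclonals bind the extracellular domain and need no permeabilization, but confirm that yours does.

Next most likely is weak induction, since last month's western says little about these cells. HUVEC tissue factor is modest at best and varies with donor and passage. Use a fresh TNF aliquot at 10 ng/mL for four to six hours, ideally on passage two to four cells, and blot a parallel well. The third possibility is that the antibody is too dilute or binds poorly after fixation.

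I'd spend four coverslips on two treated and untreated pairs. Fix one pair in methanol-free 2% PFA for 10 minutes, quench with 100 mM glycine, and stain without detergent at 1:100 overnight at 4°C. Stain the other pair live at 1:100 for 45 minutes on ice, then wash gently, fix and add secondary. Keep calcium and magnesium in the live buffers so the cells stay attached. Inverting coverslips onto 25 µL drops on Parafilm in a humid box will stretch your primary, and an extra secondary-only control costs you none.

If both pairs work, keep the fixed protocol. If only live staining works, fixation is masking the epitope. If neither works but the blot shows induction, switch to a clone validated for flow cytometry or imaging. No induced band points back to the cells or TNF.

Use a 60x oil objective and a far-red secondary if available, since longer exposure also amplifies green autofluorescence. Most released microparticles leave with the medium, so save it, clear the cells and debris, and pellet at 20,000 g for 30 minutes for a factor Xa generation assay.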